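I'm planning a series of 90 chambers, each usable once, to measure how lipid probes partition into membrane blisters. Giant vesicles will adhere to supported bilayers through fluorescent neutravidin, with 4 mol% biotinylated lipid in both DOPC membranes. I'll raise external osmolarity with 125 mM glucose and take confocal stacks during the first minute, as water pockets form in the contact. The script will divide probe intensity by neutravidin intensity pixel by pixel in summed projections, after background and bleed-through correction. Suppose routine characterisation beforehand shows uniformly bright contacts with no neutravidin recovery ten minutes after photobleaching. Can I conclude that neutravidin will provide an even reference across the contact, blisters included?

Dividing by neutravidin reports probe partitioning only if neutravidin remains proportional to the amount of membrane in each pixel after blisters form. Uniform brightness establishes this for the resting contact, and the absence of recovery shows that the protein scarcely diffuses or exchanges there. Neither observation tests it under load.

Some optical concerns are minor. Glucose at 125 mM changes the refractive index only slightly, and background and bleed-through are already corrected. Summed projections should collect signal from a lifted membrane, provided that the stack spans it.

The larger difficulty is that neutravidin is also the adhesive. It bridges membranes a few nanometres apart, whereas a visible blister separates them much further. Wherever a pocket opens, the bridges must therefore have been pushed aside, unbound or pulled out by their lipid anchors. The osmotic step corresponds to about 0.3 MPa, and although only part of that need appear as pocket pressure, it supplies a driving force absent during photobleaching. The anchors sit in fluid DOPC, so a crowded layer that appears immobile may still be displaced or fractured.

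If bridges are swept aside, blisters will lose neutravidin and their surroundings will gain it, making an evenly distributed probe appear enriched in the pockets. Dense packing at 4 mol% biotin might instead favour rupture with protein left in place. Even then, a dome contains more membrane per projected pixel, and lipid can flow in without bringing neutravidin along. The ratio would again rise without any partitioning preference, and the bias would recur across all 90 chambers.

Neutravidin therefore cannot be assumed to give an even reference, and it is most likely to fail at the blisters themselves. The denominator should be a spectrally distinct, freely diffusing lipid dye in the same membrane as the probe. Before the series, a few chambers containing two such nonselective dyes should confirm that their ratio stays flat as blisters form.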